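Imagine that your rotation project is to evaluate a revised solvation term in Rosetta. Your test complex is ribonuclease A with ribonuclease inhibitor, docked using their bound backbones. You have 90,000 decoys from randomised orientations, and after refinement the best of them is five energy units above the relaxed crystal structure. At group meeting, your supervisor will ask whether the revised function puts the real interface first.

The usual answer is to point at that gap, but it measures only the competitors you happened to find. Each short search stays close to where it began, so even 90,000 can miss a funnel deeper than the native. Reworking your best clusters will not find it, and matching half-runs can share the same blind spot.

What you must change is the search that feeds refinement. Use rigid-body replica exchange at low resolution, where heating frees a trapped pose and cooling lets it bind somewhere new. Pick three temperatures, the lowest mostly bound and the highest mostly unbound, exchanging about 25% of the time. Tether the partners loosely. Launch four separate five-million-step simulations, trying exchanges and storing poses every thousand steps, and limit the contact reward to −10 in two.

Now refine everything from the two cooler levels scoring +10 or less between chains. Compare interface energies with a thousand equivalent native refinements. If a wrong basin is clearly deeper, say no. If binding cycles recur, simulations agree and the native clearly wins, say yes, provisionally. Otherwise, you cannot yet tell.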